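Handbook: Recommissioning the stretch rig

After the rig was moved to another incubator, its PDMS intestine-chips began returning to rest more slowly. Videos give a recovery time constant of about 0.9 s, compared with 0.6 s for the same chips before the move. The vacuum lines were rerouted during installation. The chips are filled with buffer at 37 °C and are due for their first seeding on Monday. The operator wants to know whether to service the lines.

These chips have never held cells, so both sets of videos describe the hardware alone.

In a mature culture, slow recovery would need more thought. Epithelium too soft to alter steady stretch can lengthen recoil by about half, and comparing it with a stripped chip can then track tissue integrity without contact. Labs disagree on that effect, so confirm it with recordings before and after trypsin if you ever plan to use it. Here there is no tissue to supply damping. Go ahead with ordinary pneumatic servicing.

1. Confirm that temperature, vacuum setting and frame rate match the earlier recording. A mismatch could change the real or apparent recovery speed.
2. Compare tubing length and bore with the previous installation. Longer or narrower lines can delay the return of air to the vacuum chambers.
3. Inspect the route for kinks, especially at the incubator door, and check for wet filters or an obstructed vent. Each restricts airflow.
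4. Record pressure close to the chip during release, if a sensor is available. A slow return to atmospheric pressure locates the delay in the air path.
5. Correct one fault at a time, so that you can tell which repair mattered.
6. After each repair, hold about 10% stretch until steady, vent abruptly and film for at least five seconds at ten or more frames per second. This captures both the early movement and the resting position.
7. Convert landmark spacing to strain and fit ε(t) = ε_rest + A·exp(−t/τ) after any immediate jump. Repeat several times, because an improvement counts only if it exceeds the scatter between releases.
8. Log the final time constant and tubing layout, then seed as planned. Later recordings will be comparable only if that layout stays the same.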